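An immunologist would naturally assume that a viral vaccine is best judged when the antiviral response peaks. Yet in mice, killer T cells against a tumour self-antigen carried by the virus can keep multiplying for weeks afterwards, possibly because they start out rare. An early screen can discard a useful antigen.

A plant engineer might likewise harvest leaves three to five days after introducing genes, when fluorescent markers are brightest. But the bioplastic PHB builds up much more slowly in the cytosol, so working constructs look inactive. In both cases, something quick sets the deadline, and something slow is recorded as absent.

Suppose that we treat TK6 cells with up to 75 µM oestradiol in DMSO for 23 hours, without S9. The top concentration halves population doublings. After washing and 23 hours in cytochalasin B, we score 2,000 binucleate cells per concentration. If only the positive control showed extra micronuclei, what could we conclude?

This exposure is sized for freely dividing cells, but the treated cells are slowed, and a slowed system may not respond in the time allotted. The normal cell cycle sets the deadline here, as the antiviral peak and the marker did above. Micronuclei require division, and delayed cells probably need longer to reach mitosis with oestradiol present. We could conclude only that this schedule detected nothing. Calling the compound negative would clear a genotoxicant.

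Unlike the immunologist, we cannot rely on a later harvest. A day of oestradiol can miss micronuclei even at cytotoxic concentrations, and recovery does not replace exposure. Repeat the assay with 4-, 23- and 48-hour exposures, each with time-matched controls and a top concentration near 50% relative population doubling. Follow each with a wash and 23 hours in 4.5 µg/mL cytochalasin B. Report a negative without metabolic activation only if all three arms are valid and negative.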